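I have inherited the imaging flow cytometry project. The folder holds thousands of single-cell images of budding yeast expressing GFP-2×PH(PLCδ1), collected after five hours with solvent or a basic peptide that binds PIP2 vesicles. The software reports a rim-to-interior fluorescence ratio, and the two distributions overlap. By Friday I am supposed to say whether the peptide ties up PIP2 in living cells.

I can't call this negative. The probe may outcompete the peptide at normal PIP2 levels, however many cells I measure. I need to lower PIP2 partway by inducing myristoylated p110α for five hours, checking that it alone gives intermediate ratios. I'll run active and kinase-dead strains with and without peptide. Sequestration predicts a larger untreated-minus-treated difference with active enzyme. I'll also test whether soluble p110α, harmless alone, makes growth more peptide-sensitive. Since the precedent is only neomycin, I'll include it as a control, and I'll measure total PIP2 before excluding depletion.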